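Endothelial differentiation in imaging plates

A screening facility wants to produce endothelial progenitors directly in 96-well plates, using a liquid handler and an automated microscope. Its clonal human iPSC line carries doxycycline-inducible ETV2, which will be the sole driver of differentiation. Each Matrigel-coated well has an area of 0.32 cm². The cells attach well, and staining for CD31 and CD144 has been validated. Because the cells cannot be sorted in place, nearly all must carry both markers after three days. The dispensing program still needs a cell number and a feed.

Most operators would first try sparse seeding in Advanced DMEM/F12, but that medium can leave about two thirds of cells unconverted. Its insulin is partly responsible. Instead, dispense 32,000–96,000 cells per well in mTeSR with 10 µM Y-27632. After 24 hours, confirm near confluence, rinse thoroughly, and add plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline. Renew it daily and stain at 72 hours. Expect roughly 95% purity or better, with no net growth. These densities are scaled from larger wells, so verify them in a pilot plate.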